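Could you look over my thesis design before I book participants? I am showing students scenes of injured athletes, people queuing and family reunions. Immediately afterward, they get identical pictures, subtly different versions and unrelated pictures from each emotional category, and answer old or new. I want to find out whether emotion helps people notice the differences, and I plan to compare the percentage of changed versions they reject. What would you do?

Add a "similar" response before you book anyone. Your current score credits both a student who notices the difference and one who never recalls the original.

Tell everyone to use "old" for identical pictures, "similar" for those resembling studied ones, and "new" for wholly new ones. Within each student and category, subtract the "similar" rate for unrelated pictures from the "similar" rate for changed versions. Compare those scores using repeated measures. Keep "new" answers out of your success count, because scoring them can rank emotional and neutral scenes the other way round.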